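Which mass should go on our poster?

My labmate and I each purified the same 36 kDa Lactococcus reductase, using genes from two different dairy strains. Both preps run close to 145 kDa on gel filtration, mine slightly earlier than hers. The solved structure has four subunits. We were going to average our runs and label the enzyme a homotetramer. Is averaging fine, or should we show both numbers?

Show both, labelled as apparent masses, because you have not yet established that the two preps form the same complex. Standards alone can leave you about a quarter off, and shape or dissociation adds further error. One of you could have a 144 kDa tetramer and the other a 216 kDa hexamer that elutes late. Averaging will not remove that bias, and matching the structure does not exclude it.

Start by lining up three sequences: yours, hers and the crystallised one. Does any have a cysteine that the others lack? Just one can redirect assembly through disulfide-bonded dimers. Nobody can promise that it happens in your enzyme, so load both preps on SDS-PAGE, reduced and unreduced, and look near 72 kDa.

Then weigh each prep separately. Mass photometry around 100 nM will distinguish four chains from six, and a native MS series extending into the micromolar range will show whether dilution breaks up something bigger. If you saw linked dimers, add a DTT comparison or mutate the cysteine. Give each strain its own result, including buffer, protein concentration and redox state.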